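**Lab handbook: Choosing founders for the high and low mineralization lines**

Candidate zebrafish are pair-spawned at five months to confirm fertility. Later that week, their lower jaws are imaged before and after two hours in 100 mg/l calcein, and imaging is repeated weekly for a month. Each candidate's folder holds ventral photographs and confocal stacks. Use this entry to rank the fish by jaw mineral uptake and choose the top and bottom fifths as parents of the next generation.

A ranking based on whole-jaw brightness can put a fish in the low line simply because it recently shed skin. Calcein enters the dead keratin caps of the breeding tubercles, which form a disc and a row on either side of the jaw. These can go dark within a day when the caps come off, especially after mating, and need 7–14 days to stain again. You could end up breeding for tubercle traits.

1. **Locate the tubercles at each visit, in both sexes.** Take ventral and lateral views in reflected light and fluorescence, since a freshly shed patch may show no dye.
2. **Record stacks from the skin into the dentary.** Hold settings constant so that candidates are comparable. A pinhole near one Airy unit separates the layers, and a reflection channel shows the surface.
3. **Remove the epidermis before projecting.** This step matters most. Find the hollow surface cones in orthogonal slices and draw the boundary beneath them. Redraw it in every stack, because skin thickness differs and intensity cannot identify bone.
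4. **Select the same stretch of bone by landmarks.** Avoid overlying tubercles, which may dim it.
5. **For candidates with photographs alone, exclude by position.** Omit all sites that held tubercles on any date, along with their glow, and sample background elsewhere. Rank these measurements separately from confocal ones.
6. **Calculate uptake.** Use F = (mean bone − mean background) / mean fluorescent reference, and take stained F minus prestain F. Subtraction cannot replace masking, because caps take up fresh dye too.
7. **Audit before ranking.** Plot uptake beside spawning dates and tubercle intensity. Parallel changes, one-sided drops or rebounds within two weeks call for a new mask.

These corrections rest on anatomy, and the tubercles' contribution has not been quantified. Before committing to founders, compare masked and unmasked rankings, and check spare fish by cryosection and micro-CT.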